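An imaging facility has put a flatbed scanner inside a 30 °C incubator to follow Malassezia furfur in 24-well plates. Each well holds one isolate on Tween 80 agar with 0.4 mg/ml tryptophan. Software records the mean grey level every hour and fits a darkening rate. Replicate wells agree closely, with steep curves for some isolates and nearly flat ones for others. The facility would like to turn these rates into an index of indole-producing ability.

A well darkens as cells convert tryptophan into pigment, some retained and some secreted. Roughly, darkening rate equals biomass multiplied by output per cell. That output depends jointly on strain and medium, being highest with tryptophan as the nitrogen source, separate carbon, and sulfate or sulfide.

If a medium reduced every strain's output by the same factor, the order would survive. Tween 80 agar at this dose can instead leave one capable strain pale while another browns. Neither replication nor finer imaging can undo that, so the wells need different contents.

Fill them with a medium containing, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Scan at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, subtract blanks and each isolate's zero-dose signal, and fit before saturation.

Repeat flat curves on peptone-free mDixon for about ten days, then check growth and confirm by LC-MS. Evidence on how often rankings shift is scant, so scan the old agar in parallel.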